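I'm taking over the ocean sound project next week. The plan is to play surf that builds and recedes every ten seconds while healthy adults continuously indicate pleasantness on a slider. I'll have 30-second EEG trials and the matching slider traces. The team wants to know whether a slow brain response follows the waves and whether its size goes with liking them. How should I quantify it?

Most people would start by totaling the harmonics. Rating can add those with tones, though, and surf is untested, so I'll include slider-free runs.

First I'll strip transients everywhere, computing original − smoothed + resmoothed. Smoothing means a half-second moving average; resmoothing adds a two-second median, then a Gaussian one second wide at half height.

I'll measure trial-averaged log power around Cz at 0.1 Hz above its two neighbors' mean, preferring slider-free runs if rating affects it. Harmonics that need the slider get their own table. If the fundamental beats chance, I'll relate it to pleasantness.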